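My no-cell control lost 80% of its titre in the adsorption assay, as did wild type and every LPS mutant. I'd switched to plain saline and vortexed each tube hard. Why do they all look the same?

They look the same because the phage is being lost without any help from the cells, and that loss masks any differences between strains. This run can't tell you anything about LPS. There are three likely causes:

1. Plain saline is my first suspect. Many phages need magnesium or calcium to stay stable, and often to adsorb, which would also explain why wild type removed nothing beyond the control. Go back to your previous medium, or use SM buffer (50 mM Tris-HCl at pH 7.5, 100 mM NaCl, 8 mM magnesium sulfate and 0.01% gelatin), adding 1 to 5 mM calcium chloride if your phage needs it. Use it for the dilutions too.

2. Hard vortexing can damage tails and inactivate particles at the air-liquid interface, especially without protein present. Mix by gentle flicking or inversion.

3. Phage may be sticking to the plastic, which is common in dilute, protein-free suspensions. Gelatin, broth or low-binding tubes should reduce this.

To tell them apart, set up four cell-free tubes: saline and SM, each either vortexed or gently mixed. Use your usual phage concentration, and titre before mixing and after the normal incubation. Loss in both saline tubes implicates the buffer or sticking, loss in both vortexed tubes implicates mixing, and loss only in vortexed saline means it takes the combination. If gelatin alone rescues the saline, surface loss is more likely than missing cations.

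Titre the stock alongside, because if you calculated the input from an old titre, a declining stock or dilution error would give the same apparent 80% loss everywhere. If the loss persists in gently mixed SM, sample before and after any spin or filtration step.

Once the no-cell control holds about 90% or more of its input, repeat with around 10^8 cells/ml at an MOI of 0.01, sampling at 0, 5, 10 and 20 minutes. Express free phage relative to the matching no-cell control, and check that wild type adsorbs well before running all the mutants.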